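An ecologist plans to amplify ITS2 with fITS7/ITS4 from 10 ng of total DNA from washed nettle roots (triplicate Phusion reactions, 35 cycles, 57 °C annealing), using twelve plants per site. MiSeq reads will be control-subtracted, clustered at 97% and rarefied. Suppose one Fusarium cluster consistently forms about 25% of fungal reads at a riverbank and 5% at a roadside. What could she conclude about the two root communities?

She could conclude that the two root communities differ in composition, with this Fusarium cluster making up about five times as large a share of the fungal ITS2 reads at the riverbank as at the roadside. A consistent difference of that size across twelve plants per site is convincing, and she can test it using plants as the replicates.

Most of the 10 ng of template will be nettle DNA, so it is reasonable to ask whether that could skew the proportions. To create this result, it would have to favour Fusarium over other fungi strongly and do so differently at the two sites. However, fITS7 is designed to favour fungi over plants, and any plant reads are excluded when fungal proportions are calculated. Competition from the host would mainly lower the yield of all fungi together, and both sites share the same host species and protocol. Very scarce fungal template would produce scatter between plants, whereas her pattern is consistent. Host DNA is therefore not a credible explanation for 25% against 5%.

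Differences between fungi in ITS copy number and amplification efficiency apply at both sites, so the comparison holds as one of relative abundance, while rarefaction evens out sequencing depth. This Fusarium is a substantially more prominent member of the fungal community associated with nettle roots at the riverbank site.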